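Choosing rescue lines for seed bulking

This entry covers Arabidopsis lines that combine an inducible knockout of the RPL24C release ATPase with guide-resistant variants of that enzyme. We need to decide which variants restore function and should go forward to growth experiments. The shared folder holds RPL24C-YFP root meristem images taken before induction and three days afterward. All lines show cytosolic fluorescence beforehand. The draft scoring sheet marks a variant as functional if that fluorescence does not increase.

Judge rescue with YFP-NOG1-1 before choosing any line. Cytosolic RPL24C-YFP declines when release is blocked, despite greater retention on particles, so the draft sheet would pass an inactive variant.

1. Introduce YFP-NOG1-1 and confirm that it is nucleolar before induction. A nearly empty cytosol makes retention visible, whereas the bright RPL24C-YFP signal mixes bound protein with free protein.
2. Include knockout-only and wild-type rescue lines. Imaging evidence is sparse and the release order comes from yeast, so these controls must define failure and success.
3. Photograph induced and uninduced meristems around day three without changing settings, so that intensities are comparable.
4. Calculate mean cytosolic intensity minus background. A gain indicates failed rescue, because NOG1-1 should stay on particles until RPL24C leaves.
5. Shortlist variants that remain within the wild-type rescue range, provided the knockout-only cytosol brightens. This shows that the assay could detect failure.
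6. Verify the shortlist by mass spectrometry of cytosolic 60S gradient fractions from day-six callus, normalized to total signal, because images cannot establish binding. Rescue should reverse the enrichment of RPL24C, NOG1-1 and BUD20.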